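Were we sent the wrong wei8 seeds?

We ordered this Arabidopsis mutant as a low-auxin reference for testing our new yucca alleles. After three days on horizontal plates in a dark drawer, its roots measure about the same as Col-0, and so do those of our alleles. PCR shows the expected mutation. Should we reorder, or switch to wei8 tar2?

Best answer: Replacing the stock is the common response, but genuine wei8 also has nearly normal root length on flat, dark plates. Resow all genotypes together and keep the plates vertical for three days of darkness followed by four of continuous light. The single mutant should then develop misdirected roots and collapsing meristems, while Col-0 grows downward with intact tips. Photograph the roots and examine propidium iodide-stained meristems. This response has had little independent testing, so confirm that those two controls differ in your chamber before judging your alleles.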